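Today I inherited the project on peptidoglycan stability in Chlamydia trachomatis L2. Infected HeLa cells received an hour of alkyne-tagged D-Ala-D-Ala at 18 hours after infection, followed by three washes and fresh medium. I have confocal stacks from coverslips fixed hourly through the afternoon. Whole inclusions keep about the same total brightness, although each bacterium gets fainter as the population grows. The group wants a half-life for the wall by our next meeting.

Most people would first correct the dimming for growth, find no remaining loss and call the wall stable. But washing the cells need not empty them of free or precursor-bound probe. Wall label obeys dL/dt = I − kL, so continuing incorporation, I, can hold it near I/k even when the turnover constant k is large. My images fit either explanation, and I could report hours when the answer is minutes.

Above all, I need to stop incorporation. I will try the reversible MreB inhibitor MP265 at 125 µM, first giving it together with probe to make sure that labeling fails. A β-lactam would still allow incorporation, and D-cycloserine would increase it by depleting the native dipeptide.

Next I will pulse, wash and divide the wells among inhibitor, vehicle and excess unlabeled D-Ala-D-Ala. I cannot count on that last arm as a block, because relabeling can continue despite competition. I will fix at 0, 5, 15, 30, 45 and 60 minutes, then hourly. The old schedule could miss the whole decay.

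Extra wells will get an hour of inhibitor, then probe-free medium for 30 or 60 minutes. If the rings light up again, the bacteria are active and have a reservoir. Stronger recovery with D-cycloserine would support that, though I still could not tell stored probe from recycled label.

I will measure background-subtracted integrated fluorescence per inclusion, which division does not dilute, and fit the inhibitor arm to L(t) = A·exp(−kt) + C. The half-life is ln(2)/k.

Before presenting, I need a bacterial counterstain and a viability assay to exclude lysis and cell loss, plus a repeat with 75 µM A22, which is more toxic. I will describe k as label loss during synthesis arrest, since the drugs might change degradation. I will call turnover slow only if label survives a verified block.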